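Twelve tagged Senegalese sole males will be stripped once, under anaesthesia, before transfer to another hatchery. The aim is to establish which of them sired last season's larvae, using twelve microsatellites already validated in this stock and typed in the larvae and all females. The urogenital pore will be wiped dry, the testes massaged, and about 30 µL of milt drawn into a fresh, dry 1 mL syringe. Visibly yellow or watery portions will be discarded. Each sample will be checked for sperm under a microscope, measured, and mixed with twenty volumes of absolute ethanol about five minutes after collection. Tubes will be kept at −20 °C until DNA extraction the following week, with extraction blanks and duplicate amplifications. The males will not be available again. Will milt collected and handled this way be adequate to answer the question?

Senegalese sole yield little milt, and it is often dilute, so quantity deserves attention when sampling cannot be repeated. Yet even at a modest hundred million sperm per millilitre, 30 µL contains three million cells. That represents roughly two micrograms of DNA, while a microsatellite reaction needs only nanograms. Considerable losses in the syringe or during extraction would still leave plenty, and the microscope check will reveal a sample without sperm while the male is still at hand.

Urine is difficult to exclude when stripping this species, and it can activate sperm and spoil their motility within minutes. That would matter for fertilisation or cryopreservation, but genotyping does not require swimming or even living cells. DNA in compact sperm nuclei should easily withstand a five-minute wait. Twenty volumes of absolute ethanol then give a final concentration of about 95%, and a week at −20 °C is undemanding storage for short amplification targets.

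Each sperm carries only one allele at each locus, but an extract pools a vast number of them, so both alleles of a heterozygous male will be represented. Discarding yellow or watery portions does not favour either allele. Any blood or epithelial cells from the same male carry his genotype too. Foreign DNA is the contaminant that could matter, and a wiped pore and fresh syringe leave little opportunity for it to compete with millions of sperm. Extraction blanks and duplicate amplifications cover laboratory contamination and occasional allele dropout.

The assignment itself is well supported, because the twelve markers are validated in this stock and the larvae and all possible mothers are already typed. A male's genotype is also the same now as last season, whatever has happened to his milt quality. A fin clip would supply the same information, so there is little to gain by adding one to a confirmed sperm sample.

Milt collected and handled this way is very likely to be adequate for establishing which of these males sired the larvae. The sampling should proceed as written.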